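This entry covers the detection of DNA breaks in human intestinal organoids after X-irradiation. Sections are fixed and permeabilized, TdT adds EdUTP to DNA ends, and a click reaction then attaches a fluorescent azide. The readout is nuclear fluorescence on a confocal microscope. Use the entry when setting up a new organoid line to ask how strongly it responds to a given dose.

1. **Prepare irradiated and sham sections together.** Fix promptly after exposure. You need both because the brightest protocol may simply have the most background.
2. **Label both kinds under three conditions.** Use the kit's one-hour reaction, a humid 12-hour reaction, and a 12-hour reaction with added natural dNTPs. In cultured human cells given bulky dye-dUTP, less time or more dNTPs reportedly means fewer signals, which may or may not be breaks. EdUTP is smaller and organoids differ, so test whether this carries over.
3. **Omit TdT from one section per duration.** Still perform the click step, since this reveals fluorescence that the enzyme did not cause.
4. **Keep acquisition and thresholds constant.** Otherwise, software settings could decide the comparison.
5. **Subtract sham from irradiated signal per nucleus for each condition.** This is the deciding number, because it measures what radiation contributed.
6. **Co-stain Ku if double-strand breaks are the question.** Radiation produces nicks too.
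7. **Adopt the condition with the greatest difference and a dim no-TdT section.** Break ties in favour of speed, and express all later results relative to sham organoids.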